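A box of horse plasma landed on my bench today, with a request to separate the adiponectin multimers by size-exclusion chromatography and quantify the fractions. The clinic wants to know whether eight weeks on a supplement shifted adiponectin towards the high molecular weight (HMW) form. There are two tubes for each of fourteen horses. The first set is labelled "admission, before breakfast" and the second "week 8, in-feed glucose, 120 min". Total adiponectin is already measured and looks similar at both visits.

Before I equilibrate the column, I need different week-eight tubes. A glucose meal alone can increase HMW adiponectin by around a fifth to a half by 120 minutes with no evident change in the total. That is exactly the shift the clinic hopes to attribute to its supplement. Dividing by total won't cancel it, and I have no reason to think chromatography will avoid it.

I'll ask for the time-zero plasma from that test and confirm that both visits followed at least three hours without hay or hard feed. Then I'll calculate HMW divided by total for admission and for week-eight time zero, and compare those within each horse.

The 120-minute tubes can still show me the bias on my own instrument. I'll take each horse's 120-minute HMW minus its same-day zero, test the differences by Wilcoxon signed-rank, and set them beside the supposed supplement effect.

If time zero was discarded, I'll request fresh resting blood while the horses are still supplemented. Responses are too uneven to back-calculate. Failing that, my report must say that supplement and meal effects are inseparable.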